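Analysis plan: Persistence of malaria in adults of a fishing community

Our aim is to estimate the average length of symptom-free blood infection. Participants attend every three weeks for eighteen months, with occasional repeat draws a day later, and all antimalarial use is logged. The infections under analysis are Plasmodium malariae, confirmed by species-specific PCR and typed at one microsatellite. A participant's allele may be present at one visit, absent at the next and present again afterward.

We will first match the model to the parasite by fitting acquisition, detection and clearance with no relapse term. Single-locus estimates become probable lower bounds when same-genotype relapses let a model trade one long infection for several short ones, as happens with vivax. Plasmodium malariae has no known dormant liver stage, and its late recurrences are attributed to persistent blood infection. That trade is therefore unavailable here, and the standard analysis applies.

Durations will follow a Weibull distribution with mean d, shape k and scale d/Γ(1+1/k). The repeat draws will inform the detection prior. We will sample infection histories and parameters together by MCMC, allowing for treatment and the protection that follows it. Gaps in an allele's record will be weighed as missed detection or fresh acquisition.

As routine validation, we will refit simulated datasets, because weak detection or a small k can shorten estimates even without relapses. Subject to that check, we will present the posterior mean as our best estimate, with an ordinary 95% credible interval.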